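A neuroanatomist would naturally assume that a tracer whose entry requires the enzyme Cre enters only cells that have Cre. Yet its receptor is expressed faintly without Cre, apparently too faintly for the accompanying tag to stain. Nearby cells take up tracer directly and get counted as connected neurons.

A modeller likewise assumes that ample repressor brings every bacterial T7 promoter down to one background. In fact they keep leaking, more so with abundant polymerase, possibly because it slips in after DNA replication.

Both have an "off" state whose true level must be measured in the setup at hand.

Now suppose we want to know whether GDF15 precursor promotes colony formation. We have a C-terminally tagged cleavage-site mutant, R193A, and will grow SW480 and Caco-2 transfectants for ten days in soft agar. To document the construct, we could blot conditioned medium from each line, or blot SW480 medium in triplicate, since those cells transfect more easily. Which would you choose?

The second option borrows a zero from elsewhere, and any remainder in the other setting would go unseen. The mutation is our Cre gate or repressor, continued cutting is our leak, and colonies driven by mature protein would be our false connections, credited to precursor.

Analogy can't tell you which line escapes, so remember this: R193A works in SW480, but Caco-2 still produces mature-sized protein, possibly using a second motif at residues 209–212.

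Take the first option. Scan the whole precursor for backup sites, and run empty vector, wild type and mutant medium from each line on reducing gels, looking at 12–15 kDa. Unlike stray neurons, an active product's effects can't simply be subtracted. Where it persists, change the line or construct.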